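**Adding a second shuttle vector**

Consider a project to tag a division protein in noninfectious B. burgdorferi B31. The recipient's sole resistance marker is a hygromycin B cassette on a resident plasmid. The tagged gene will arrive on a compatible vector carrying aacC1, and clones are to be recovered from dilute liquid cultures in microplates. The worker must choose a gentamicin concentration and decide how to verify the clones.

A resident marker deserves a moment's attention before any second selection. B31 carrying the PflgB-aphI kanamycin cassette on a shuttle vector grows in liquid at the standard 40 µg/mL gentamicin, very likely as a side effect of that cassette. Kanamycin-resistant parents should therefore be titrated before they receive a gentamicin marker.

The present recipient has only a hygromycin B marker. Such B31 strains are stopped in liquid by 40 µg/mL gentamicin, as are those marked with blasticidin S or streptomycin resistance. The standard dose thus separates transformants from the parent.

Electroporate the cells with the new vector, and treat a second aliquot identically without DNA. After overnight recovery, add gentamicin along with the usual hygromycin B, and dispense dilutions into microplates. Incubate at 34°C in 5% CO2. Examine yellowing wells by dark-field microscopy, check that the no-DNA wells remain free of growth, and confirm candidates by PCR. For this recipient, select at 40 µg/mL without a preliminary titration.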